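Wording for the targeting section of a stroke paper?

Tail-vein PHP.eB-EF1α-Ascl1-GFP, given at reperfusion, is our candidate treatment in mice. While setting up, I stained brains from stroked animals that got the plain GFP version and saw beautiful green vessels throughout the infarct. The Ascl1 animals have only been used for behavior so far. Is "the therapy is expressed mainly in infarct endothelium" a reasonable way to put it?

**Best answer:** You haven't shown that yet. Cargo can change the labeled population so much that a reporter marks vessels while its therapeutic counterpart marks mostly neurons. Whether Ascl1 does this needs checking directly.

Dose stroked mice with Ascl1-GFP under your treatment protocol, keeping stroked and healthy plain-GFP comparators. Take brains at roughly three days, seven days and your final time point. Count GFP and Ascl1 overlap with CD31, NeuN and glial markers, and write your sentence from those counts. Because Ascl1 may alter cell identity, add independent lineage tracing.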